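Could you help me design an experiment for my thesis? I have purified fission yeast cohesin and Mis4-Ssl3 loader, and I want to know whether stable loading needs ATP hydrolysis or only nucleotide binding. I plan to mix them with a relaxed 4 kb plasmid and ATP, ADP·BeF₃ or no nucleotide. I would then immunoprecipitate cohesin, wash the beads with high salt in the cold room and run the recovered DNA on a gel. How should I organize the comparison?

Your ADP·BeF₃ sample would meet high salt only in the cold. With that analog, cohesin and its loader form a gripping intermediate that encircles DNA while the DNA is still outside the main SMC ring. It stays on closed plasmid through cold salt washes, so your gel would make hydrolysis look dispensable. An hour at 32°C in high salt removes this intermediate, while ATP-loaded cohesin stays bound. Build the experiment around that difference.

1. Assemble all three reactions, with enough of each for three portions. Capture cohesin and wash in cold buffer containing 500 mM NaCl.
2. Recover DNA from the first portion straight away.
3. Incubate the second in high salt at 32°C for 60 minutes. The wash buffer is a reasonable first choice. Use both that temperature and that duration before experimenting with either.
4. Keep the third in the same buffer on ice for 60 minutes.
5. Recover the DNA still on the beads, and compare each incubated portion with its own starting sample.

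Expect the ATP band to persist and the analog band to fade with warming, which shows that the cold washes counted a less stable state. If the analog band fades on ice too, time in salt is enough. If both bands survive warming, either the blocked product is stable or your challenge is too mild. If both fade, look for overly harsh conditions, material leaving the beads or incomplete loading with ATP.

Cutting the plasmid is unlikely to substitute for this, since high salt removes the intermediate from linear DNA as well. Describe your result as a qualitative comparison of stability, as it does not directly locate the DNA. Call the analog product stably loaded only if it lasts through the warm hour alongside the ATP control.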